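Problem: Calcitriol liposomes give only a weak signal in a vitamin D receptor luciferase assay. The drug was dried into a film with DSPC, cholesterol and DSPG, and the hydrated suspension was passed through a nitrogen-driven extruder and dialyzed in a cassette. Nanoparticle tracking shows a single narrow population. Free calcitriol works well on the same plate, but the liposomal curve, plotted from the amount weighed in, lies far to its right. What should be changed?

Remake the film with DOPC in place of DSPC. Cholesterol-containing vesicles of saturated DSPC keep only about 2% of their calcitriol through extrusion and dialysis, so your concentration axis is probably about fiftyfold too high. With unsaturated DOPC, expect roughly 60%. Substituting cationic DPTAP for DSPG will not help, and particle tracking cannot reveal the fault, because size is similar at either loading. These percentages rest on limited evidence, so measure calcitriol by reversed-phase chromatography before extrusion and after dialysis, correct for volume changes, and replot against the measured dose.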